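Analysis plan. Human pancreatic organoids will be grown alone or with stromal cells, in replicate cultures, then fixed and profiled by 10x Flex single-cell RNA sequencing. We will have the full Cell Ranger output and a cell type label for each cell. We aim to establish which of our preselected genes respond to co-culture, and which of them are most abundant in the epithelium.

One probe can supply nearly all of a gene's counts, which the default sum conceals. For well-detected key genes, we will therefore pool the raw probe-by-barcode counts by cell type and sample, then compare the probes' totals and normalized fold changes. Where fold changes agree, we will keep the sums. We will use another assay if they differ beyond replicate scatter, weak probes are too sparse to judge, or cells that should lack the gene clearly exceed ambient background. Because detection can differ between genes, any abundance ranking will also require independent confirmation.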